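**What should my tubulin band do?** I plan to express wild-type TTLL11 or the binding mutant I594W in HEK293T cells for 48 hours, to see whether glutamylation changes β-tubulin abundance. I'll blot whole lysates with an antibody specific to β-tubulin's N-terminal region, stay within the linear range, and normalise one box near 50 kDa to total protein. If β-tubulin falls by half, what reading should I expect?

**Best answer**

Your box will contain several proteins, and species that travel together can conceal each other's changes. Something similar happens in anion exchange, where a slightly extended sugar-containing chain can share a peak with its precursor.

For that to matter, though, the detector has to see both. With the glutamate-chain antibody polyE, it does: an unidentified TTLL11 substrate between α and β stays modified with I594W and makes the mutant look active, unless β is located independently and measured alone.

Your antibody recognises β-tubulin itself, far from the modified C-terminal tail, so glutamate chains on a neighbour contribute nothing. Expect about half the control signal if abundance halves. Use your single box and normalise to total protein as planned.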